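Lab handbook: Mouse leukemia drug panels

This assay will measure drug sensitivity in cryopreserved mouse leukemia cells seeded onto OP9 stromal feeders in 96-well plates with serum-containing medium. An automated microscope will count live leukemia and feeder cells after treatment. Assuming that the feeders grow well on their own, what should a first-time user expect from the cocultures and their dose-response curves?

The layer may well hold, but confirm it. Thawed human pediatric leukemia cells can detach immortalized mesenchymal stroma in serum-free 1536-well cultures. Neither that effect nor its remedy can be assumed for OP9.

1. Inspect cocultures before dosing and at readout for holes and mixed clumps. In the human system, feeder-only wells stay intact and miss the problem.

2. Prepare conditioned medium for a pilot, because it reduces detachment with human myeloid samples. Rinse spare feeders at 70% confluence with PBS, incubate in assay medium for three days, then collect and centrifuge it.

3. Split one thawed aliquot between fresh and one third conditioned medium in replicate wells on one plate, so that only the medium differs. Give feeder-only wells matching additions.

4. Image at 24 and 96 hours. Detachment in fresh-medium cocultures alone demonstrates rescue for that sample. If nothing lifts, try other samples, since aliquots vary.

5. Compare survival and potency where both layers hold, to check that the medium leaves responses unchanged.

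6. Reject strongly detached cultures, whose estimates are untrustworthy, and analyze intact ones normally.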